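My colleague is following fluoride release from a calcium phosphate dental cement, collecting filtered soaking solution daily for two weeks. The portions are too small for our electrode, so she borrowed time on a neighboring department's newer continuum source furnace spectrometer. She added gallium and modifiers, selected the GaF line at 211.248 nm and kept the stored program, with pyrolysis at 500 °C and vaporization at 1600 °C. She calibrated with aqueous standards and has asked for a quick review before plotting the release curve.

The detail that stands out is the 1600 °C step, applied to solutions that have been leaching calcium and phosphate. GaF needs only 1200–1300 °C with excess gallium and modifiers. At the stored setting, otherwise harmless calcium can remove about a fifth of the signal, probably by tying up fluorine as CaF, while phosphate contributes more overlapping absorption. Her standards experience neither effect, and changing mineral levels could distort the curve's shape.

She should map the signal between 1000 and 1600 °C using a standard and early and late samples, then remeasure just past the peak, probably at 1300 °C. The error sizes are not established across instruments, so she should also compare recovery of 0.1 mg/L fluoride alone and with each mineral.

For the rerun, she should dilute toward 0.1 mg/L and add 0.1 mg/L to an equally diluted portion. Integrated absorbances then give c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). Phosphate can still inflate this result at the cooler setting, so any sample with dense background structure needs further dilution.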